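**Interpreting an empty gate**

Sonicated young brain organoids convert labelled thyroxine into the hormone T3, although medium from intact organoids can show none. Sampling medium adds the requirement that the product escape intact, and the cells possibly trap or destroy it. In general, a blank at the end of a chain cannot show that its first step never occurred.

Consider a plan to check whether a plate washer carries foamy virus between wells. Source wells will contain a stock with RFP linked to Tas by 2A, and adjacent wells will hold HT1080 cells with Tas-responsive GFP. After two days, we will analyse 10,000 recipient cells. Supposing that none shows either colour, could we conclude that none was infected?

Infection here is the counterpart of hormone conversion, and making Tas is the counterpart of release. Both colours wait on Tas, whose expression begins at a weak promoter. Their agreement could therefore clear a washer that does transfer virus.

Even in these permissive cells, only about one constitutively marked cell in ten activates the indicator at two days. Zero events gives a 95% upper limit of about three active infections per 10,000 cells, compatible with roughly thirty infections overall.

Use a stock with constitutive RFP and score red cells regardless of GFP, alongside unexposed controls. Include a deliberately infected, low-multiplicity well to measure the active share. If only the linked stock is available, collect roughly 100,000 cells for comparable sensitivity, and report the result as a limit on Tas-active infection.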